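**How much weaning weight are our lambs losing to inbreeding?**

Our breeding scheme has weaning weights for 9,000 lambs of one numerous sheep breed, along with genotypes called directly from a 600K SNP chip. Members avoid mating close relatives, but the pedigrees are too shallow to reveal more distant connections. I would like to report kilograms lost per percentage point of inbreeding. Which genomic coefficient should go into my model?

**Best answer:** The usual starting point is F_UNI, since it needs no tuning. However, harmful recessives seem mostly rare, so chance homozygosity at common SNPs adds noise. Regress instead on F_ROH, the fraction of the autosomal genome in homozygous runs over 1.5 Mb, where untyped rare variants are homozygous too. Expect F_UNI's slope to be about var(F_ROH)/var(F_UNI) times F_ROH's, with the worst shrinkage in outbred flocks.

Revalidate the human-derived run settings for sheep. Findings vary between labs, so also fit both coefficients together and check that F_ROH carries most of the effect.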